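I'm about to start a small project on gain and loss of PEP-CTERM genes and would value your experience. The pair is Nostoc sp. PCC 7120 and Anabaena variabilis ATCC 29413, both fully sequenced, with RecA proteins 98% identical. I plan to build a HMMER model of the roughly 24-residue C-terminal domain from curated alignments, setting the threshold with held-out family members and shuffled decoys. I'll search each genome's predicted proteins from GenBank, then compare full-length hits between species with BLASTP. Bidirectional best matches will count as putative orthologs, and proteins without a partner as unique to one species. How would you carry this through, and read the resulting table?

Your least conspicuous step, downloading predicted proteins, also acts as a filter, since these genomes were annotated separately and an uncalled gene makes its partner look unique. To manufacture substantial turnover, though, annotation would have to miss a sizeable share of the family. The domain is short, but the proteins usually run to a couple of hundred residues or more, and such reading frames are seldom missed in finished bacterial genomes. I would expect a few corrections at most.

The HMM threshold is another filter, because a 24-residue domain can slip below it after a few substitutions. Bidirectional matching likewise leaves recent duplicates unpaired. With organisms this close, both should affect individual rows more than the overall picture, and both are easy to recognise.

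I would go ahead, searching chromosomes and plasmids with one threshold and confirming that hits have the PEP motif, hydrophobic helix and basic tail at the C terminus. Require BLASTP alignments to cover most of the protein, so that the shared tail alone cannot create a pair. Check each leftover against the other complete proteome and, with TBLASTN, its DNA, then inspect the flanking genes. Record it as shared, duplicated, disrupted, lacking the domain or absent.

Expect a shared core plus unpaired genes, most of which should survive as real differences. Against 98% RecA identity, an unpaired fraction well above the genome-wide figure indicates rapid turnover in this family. Read each such row as gained in one lineage or lost in the other, and add an outgroup if you want the direction.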